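Dear colleague,

Citrus breeders use PCR to find out which grafted shoots succumb to greening disease. On infected roots, however, even an apparently resistant shoot can have a positive stem, probably because bacteria drift upward and remain detectable when dead. A persistent signal can describe the past while seeming to describe the present. Your project brought this to mind.

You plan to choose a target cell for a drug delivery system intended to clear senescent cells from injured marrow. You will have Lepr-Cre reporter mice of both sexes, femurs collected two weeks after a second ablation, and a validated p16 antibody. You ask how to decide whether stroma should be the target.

Your reporter resembles that bacterial DNA. It shows that a cell or its ancestor once expressed Lepr, and it keeps shining after the cell becomes an adipocyte. Repeated injury encourages exactly that conversion, and the lineage's p16 then lies mainly in adipocytes. Calling every reporter cell stromal could aim your drug at a minority.

As breeders turn to leaves, you need separate evidence of present state. Stain p16 alongside perilipin and LepR, and assign nuclei in z-stacks. Avoid choosing by sorted-cell qPCR, which misses most mature adipocytes. In each mouse, classify reporter cells as adipocytes, perilipin-negative LepR-positive stroma, or other. Calculate each type's share of all positive cells and its own positive rate, compare with controls of the same sex, and choose your candidate from those figures.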